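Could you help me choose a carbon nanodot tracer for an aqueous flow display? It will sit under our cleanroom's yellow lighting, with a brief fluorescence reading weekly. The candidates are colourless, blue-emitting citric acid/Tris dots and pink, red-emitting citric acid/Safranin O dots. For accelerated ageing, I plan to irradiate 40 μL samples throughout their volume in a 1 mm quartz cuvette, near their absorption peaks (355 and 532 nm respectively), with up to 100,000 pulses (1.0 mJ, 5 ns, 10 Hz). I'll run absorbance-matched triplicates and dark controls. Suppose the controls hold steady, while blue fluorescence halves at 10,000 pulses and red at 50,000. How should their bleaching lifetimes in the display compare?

The blue dots will probably last longer in the display, despite bleaching five times sooner under the laser.

Only absorbed light causes bleaching. Cleanroom yellow lighting removes wavelengths below roughly 500 nm, so the colourless dots will absorb almost nothing, apart from during the brief weekly reading. The pink dots absorb around 532 nm and will be excited whenever the lights are on.

The more energetic 355 nm photons could partly explain the laser ranking, but resolving that wouldn't change your choice, because the room supplies essentially no ultraviolet. Nor do intense nanosecond pulses convert reliably into hours of room light. Choose blue, and age both under the actual lamps if you need numerical lifetimes.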